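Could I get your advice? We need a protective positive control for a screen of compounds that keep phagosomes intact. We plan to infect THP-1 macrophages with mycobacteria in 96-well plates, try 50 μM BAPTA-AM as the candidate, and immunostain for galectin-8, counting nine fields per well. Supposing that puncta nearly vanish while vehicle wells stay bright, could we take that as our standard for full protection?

Your count depends on the treated cells moving one of their own proteins to the wound. Whenever cells have to do some work to produce a signal, a drug can interrupt that work and leave the underlying event alone. Nuclear import assays have this problem: an import inhibitor can lower the total amount of a plasmid-encoded reporter, possibly because expressing it also needs import, so the dim nucleus exaggerates the transport defect.

In your wells, the work is recruitment. Although galectin-8 binds sugars without Ca²⁺, its arrival at damaged phagosomes appears to need fast, local Ca²⁺ signals. You could end up scoring the whole screen against a "protected" standard full of broken membranes. Bright vehicle wells only show that the marker works without the drug.

So no, you couldn't. In these cells, BAPTA-AM at that dose all but erases galectin-8 labelling even when damage persists or worsens. Test the candidate with galectin-3, whose recruitment survives chelation. Run vehicle, BAPTA-AM and equimolar EGTA-AM, each with and without bacteria, and compare the rise in galectin-3-positive compartments per cell. Record galectin-8 separately, as a response. Since galectin-3 favours extensive damage, accept a control as protective only if it also reduces the escape of preloaded dextran.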